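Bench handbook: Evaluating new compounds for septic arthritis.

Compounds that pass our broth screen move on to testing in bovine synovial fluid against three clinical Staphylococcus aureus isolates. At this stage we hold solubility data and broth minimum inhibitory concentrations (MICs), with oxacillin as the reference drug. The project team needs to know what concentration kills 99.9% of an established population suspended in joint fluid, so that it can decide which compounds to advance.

Infected joint fluid can carry microscopic aggregates or visible clumps. Because aggregates enlarge in culture, dosing at an arbitrary hour tests an unknown size, and size may influence potency.

1. Start cultures at 10^5 CFU/ml, 37°C and 200 rpm. This usually gives 5–30 µm aggregates after about 6 hours and visible clumps after about 9.
2. Map that progression by confocal imaging for each isolate and fluid lot in the screening vessel, because published results conflict and yours may clump much sooner.
3. Add compound to separate cultures at each stage, so that both forms are represented. The earlier stage requires most cells in 5–30 µm aggregates and no visible clumps. Do not require poor killing, which would bias the screen.
4. Count companion wells after 5 minutes of bath sonication and 30 minutes of proteinase K (100 µg/ml, 37°C), since killing is measured against the load at dosing.
5. Include load-matched broth and freshly inoculated synovial fluid to separate the fluid's effect from prior aggregation.
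6. Disperse and plate after 24 hours, and review both sizes before advancing a compound, since either alone could mislead.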